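Living material brings its past into an experiment, however uniform the test. Protein-producing yeast kept waiting longer in slow continuous culture can need more sugar and survive less well when later brought almost to a standstill. This happens even though every culture had reached nominal steady state, and the cause is unknown.

Rat visceral fat also keeps a record. Collected midway through the light period, it answers the hormone angiotensin II by turning down a fat-handling gene. Collected at lights-on or after fasting, it appears unresponsive in identical medium. In both cases, the difference is established before the test starts.

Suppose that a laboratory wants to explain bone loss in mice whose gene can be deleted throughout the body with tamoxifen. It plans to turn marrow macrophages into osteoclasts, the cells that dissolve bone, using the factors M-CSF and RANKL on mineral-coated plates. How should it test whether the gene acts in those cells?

Marrow, too, has a life before the assay. If deletion happens in the mouse, altered hormones and neighbouring cells may condition it, as waiting conditions yeast and fasting conditions fat. An outside influence could then pass for an internal one.

For one kinase family, marrow yields extra osteoclasts after body-wide deletion, yet deletion in culture changes nothing detectably. Matching schedules, which helps with yeast and fat, cannot fix this, because deletion itself can change the surroundings. Instead, isolate cells from untreated mice and give half 300 nM 4-hydroxytamoxifen for 72 hours, and half solvent. Verify deletion before adding RANKL, and subtract any drug effect seen in littermate cells lacking the deleting enzyme, Cre.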